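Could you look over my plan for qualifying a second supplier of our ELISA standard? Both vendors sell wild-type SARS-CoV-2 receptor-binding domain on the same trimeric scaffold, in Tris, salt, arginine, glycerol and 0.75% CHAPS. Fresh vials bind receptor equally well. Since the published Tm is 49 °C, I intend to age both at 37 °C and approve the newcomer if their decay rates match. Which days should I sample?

Move the incubation to about 25 °C, then sample on days 0, 1, 3 and 7. Your quoted Tm describes detergent-free protein, whereas in your formulation it lies around 37 °C. Both products would begin roughly half unfolded, and matching decay could conceal a real difference in how they keep when folded.

Before committing vials, follow each product's tryptophan emission from 20 to 95 °C, including a portion exchanged into CHAPS-free buffer. Plot barycentric mean wavelength and read Tm where the first transition is steepest. Choose one temperature that sits on both formulated products' baselines, 10–12 °C beneath the lower Tm. This check matters because the detergent's role is probable rather than proven, and labs working on other proteins see rises as well as falls.

Express each sample's receptor binding relative to the same vendor's material kept at −70 °C, and base approval on those trends. Rapid loss in both suggests you are still too warm. Steady binding cannot replace the melting curve, since protein may refold as it cools.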